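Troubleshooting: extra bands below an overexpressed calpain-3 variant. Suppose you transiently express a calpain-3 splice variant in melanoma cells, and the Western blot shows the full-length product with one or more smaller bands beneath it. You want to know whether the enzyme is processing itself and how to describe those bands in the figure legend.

Blot the same isoform with its catalytic cysteine changed to serine. Verify the mutant by sequencing, transfect it into the same cells in parallel with wild type and empty vector, and keep both attached and floating cells. Use one gel and check loading.

In melanoma cells, overexpressed hMp84 yields similar fragments even when its active site is disabled, so band size cannot establish self-cleavage. For other variants, treat the bands' origin as open. In the legend, call bands shared with the mutant "fragments that do not require the construct's active site," and claim no activation from them.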